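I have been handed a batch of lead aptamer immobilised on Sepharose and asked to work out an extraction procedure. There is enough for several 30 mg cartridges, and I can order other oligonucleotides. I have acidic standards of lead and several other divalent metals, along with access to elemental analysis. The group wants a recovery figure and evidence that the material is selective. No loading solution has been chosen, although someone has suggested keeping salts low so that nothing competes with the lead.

Any metal I find in an eluate will have been held either by the folded aptamer or by the many ordinary sites on the DNA and beads. Low salt leaves those ordinary sites available to divalent ions generally. I could get excellent lead recovery with no recognition at all. Even rejection of other metals would be insufficient, since potassium-containing saline can achieve that while lead still sticks to the wrong sequence.

My main decision is therefore the medium. I will use only 5 mM MgCl₂, which is 1.02 g/L of the hexahydrate, at pH 6.0. Presumably magnesium covers the background sites, but the mechanism is not established. Mixed buffers can fail despite containing it, so any additive needs checking.

I also need a parallel cartridge of alternating guanine and thymine. Shuffling the aptamer would leave guanines side by side.

Each cartridge gets 5 mL of medium for conditioning, 1 mL containing 30 ng of each metal, and a 5 mL wash, all at 4 °C. I must recheck the sample pH because nothing buffers the acid from my standards. I must also resist shortening the wash, which helps separate aptamer from control.

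Release is sluggish, so I will apply room-temperature 1 mM EDTA at pH 6.0 as three 250 µL portions, letting each stand for seven minutes.

For every metal in the flow-through, wash and eluate, I will calculate 100 × concentration × fraction volume / mass loaded. I am looking for eluted lead near 80% with the aptamer and 10% with the control, and cadmium, cobalt, nickel and zinc below about 15%. Copper will accompany lead on either sorbent, binding regardless of sequence. High control lead would mean more washing or another look at the medium.

Afterwards I will find the capacity by loading more until recovery declines. I do not know whether uncooled loading and washing lose lead, so I would compare fractions at both temperatures before switching.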